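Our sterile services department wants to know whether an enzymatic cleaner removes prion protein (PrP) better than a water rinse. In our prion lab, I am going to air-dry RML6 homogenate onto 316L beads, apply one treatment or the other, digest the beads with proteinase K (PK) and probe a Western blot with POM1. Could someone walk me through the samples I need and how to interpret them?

The most important decision is to count PrP that survives on infected beads even when it has not moved down the gel. In your system, digestion leaves weaker bands at the same heights as undigested PrP. The textbook reading expects a loss of roughly 6–8 kDa and would dismiss these as an enzyme failure, yet beads coated this way transmit disease to mice.

1. Coat a second set of beads with uninfected homogenate. Dry and wash both sets identically, and include both in the cleaner arm and the water arm. Disappearance of normal PrP from these partners is what makes the surviving signal meaningful.

2. Digest directly on the beads with 25 µg/mL PK in 20 µL of phosphate-buffered saline, shaking at 1,100 rpm for 30 minutes at 37°C.

3. Before trying the cleaner, run a pilot with infected beads, uninfected beads, free infected homogenate and free uninfected homogenate. Load each with and without PK, giving eight lanes.

4. Confirm that uninfected beads give a strong signal that PK abolishes, and that the undried infected homogenate shifts. If either control fails, the digestion is incomplete and needs adjusting and repeating.

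5. Inspect the infected beads. Unshifted bands count as resistant PrP. A shifted core alone also counts, and you should still keep the uninfected controls. If the lane is empty, sort out coating and recovery first.

6. Run the cleaner and water arms together, including both digestion controls each time.

This way of reading the blot tells infected beads from uninfected ones, though it has not had a formal comparison against the shift criterion. Describe an empty lane after cleaning as no PrP detected, because the detection limit is unknown and infectivity could remain. For each arm with valid controls, report any surviving PrP as residual contamination and compare the arms on that basis.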